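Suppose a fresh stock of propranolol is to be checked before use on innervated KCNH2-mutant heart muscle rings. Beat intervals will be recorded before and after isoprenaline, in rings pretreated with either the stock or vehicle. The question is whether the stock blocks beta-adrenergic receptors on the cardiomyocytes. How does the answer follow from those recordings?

Isoprenaline activates cardiomyocyte beta receptors, shortening the mean interval T, in seconds, and raising the rate, 60/T. An antagonist reduces that rise. Measuring each rise from its own pretreated baseline therefore gives fractional inhibition as 1 − (rise with propranolol ÷ rise with vehicle).

Isoprenaline alone falls short when the question is sympathetic triggering, since it can miss irregularity that nicotine under atropine provokes in innervated KCNH2 mutants. Here the claim concerns only receptor blockade, which a receptor agonist tests directly. Use isoprenaline as planned, and read a suppressed rise as blockade.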